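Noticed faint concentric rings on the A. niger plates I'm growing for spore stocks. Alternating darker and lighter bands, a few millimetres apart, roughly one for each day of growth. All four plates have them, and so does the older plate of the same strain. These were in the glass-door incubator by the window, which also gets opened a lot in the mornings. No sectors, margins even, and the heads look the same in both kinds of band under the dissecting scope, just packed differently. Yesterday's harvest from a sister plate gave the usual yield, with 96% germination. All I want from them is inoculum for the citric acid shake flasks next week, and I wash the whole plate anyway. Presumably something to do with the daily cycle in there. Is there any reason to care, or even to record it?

No, there's nothing to worry about, and the plates are fine for your flasks. This is ordinary zonation. Light and temperature affect how densely the colony produces conidiophores, so a daily cycle leaves about one ring per day. The window and the morning door opening could both contribute, and you don't need to work out which.

Normal heads, even margins, no sectors and the same pattern on every plate all fit an environmental effect. The usual yield and 96% germination cover what matters for inoculum, and washing the whole plate averages out the bands anyway.

One line in the notebook is enough, such as "Daily concentric zonation on all plates, glass-door incubator by window, sister plate yield normal, germination 96%." It could save the next person wondering about it.

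For next week, carry on as usual:

- Harvest at your normal plate age, and filter out the hyphal fragments.
- Count the suspension and give every flask the same spore concentration, since inoculum density affects pellet size and therefore acid production.
- Avoid scraping up agar, and rinse the spores if you don't already, because traces of manganese carried over from the medium can reduce citric acid yield.

If you ever want uniform plates for photographs, grow them in a cardboard box at the back of the incubator, which blocks the light and softens the temperature swings.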